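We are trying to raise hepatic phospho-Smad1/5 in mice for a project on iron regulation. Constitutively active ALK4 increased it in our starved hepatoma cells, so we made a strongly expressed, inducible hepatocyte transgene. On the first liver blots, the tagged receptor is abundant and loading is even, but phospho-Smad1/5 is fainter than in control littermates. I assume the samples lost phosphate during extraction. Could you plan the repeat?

Blaming extraction could make you discard real inhibition. Unlike starved cells, liver has substantial BMP signaling to lose. Excess ALK4 may occupy shared type II receptors while adding little phospho-Smad1/5, because it prefers Smad2/3. Predict that loss and that addition separately.

Induce mosaically and stain sections, using nonexpressing neighbors to verify signal preservation. Then, in BMP-stimulated hepatocytes, compare control, active ALK4, extra ACVR2A, and both. Recovery beyond any effect of ACVR2A alone supports sequestration. The mechanism remains tentative, since extra partner could also boost ALK4's own output.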